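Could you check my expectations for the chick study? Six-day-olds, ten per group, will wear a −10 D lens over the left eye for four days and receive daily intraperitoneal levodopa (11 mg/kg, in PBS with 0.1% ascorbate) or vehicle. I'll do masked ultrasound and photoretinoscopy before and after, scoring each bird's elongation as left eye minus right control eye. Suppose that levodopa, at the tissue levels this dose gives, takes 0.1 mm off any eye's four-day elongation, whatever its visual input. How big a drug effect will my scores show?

The score subtracts one eye from the other, so it retains only influences that differ between them. The lens acts on one side, but intraperitoneal levodopa enters the circulation and reaches both.

Let normal four-day elongation be G and the extra elongation caused by the lens be L. A vehicle bird scores (G + L) − G, which is L. Under the stated supposition, a treated bird scores (G + L − 0.1) − (G − 0.1), which is also L. The subtraction removes the entire drug effect. To leave even half of it, the drug would have to act much more strongly in one eye, which the supposition excludes.

Lens wear can also slightly alter growth of the fellow eye. That influence is usually small relative to the response to −10 D, and because both groups wear lenses, it should cancel between groups. It neither creates nor restores a drug effect here.

The scores will therefore show a drug effect of about 0 mm, apart from noise, even though levodopa slows every eye by 0.1 mm. Interocular refraction differences will probably conceal it too. The planned measurements can recover the effect: compare before-to-after elongation between levodopa and vehicle birds separately for left and right eyes. Each comparison should show about 0.1 mm less growth with levodopa. The interocular score remains useful for asking whether the drug specifically changes the response to the lens.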